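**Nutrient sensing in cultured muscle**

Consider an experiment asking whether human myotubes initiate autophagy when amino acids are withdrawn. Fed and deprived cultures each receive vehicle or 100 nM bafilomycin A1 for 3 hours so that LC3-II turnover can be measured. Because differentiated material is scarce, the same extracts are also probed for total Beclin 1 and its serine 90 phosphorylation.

Read initiation from the vehicle cultures alone. Normalize phospho-S90 to total Beclin 1, then divide the deprived value by the fed value. At this dose and duration, bafilomycin can itself induce S90 phosphorylation in well-nourished cells, so a treated reference can make the response to withdrawal look too small. The antioxidant N-acetylcysteine prevents the induction, which points to reactive oxygen species. Evidence is limited to cancer cell lines, so check your myotubes by comparing fed cultures with and without bafilomycin, alongside a matching pair pretreated with the antioxidant.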